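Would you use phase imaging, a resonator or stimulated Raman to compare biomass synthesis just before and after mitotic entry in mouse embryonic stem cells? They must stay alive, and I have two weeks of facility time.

I'd use the resonator, provided it can repeatedly weigh one cell and read fluorescence. These cells gain only about 2% in twenty minutes, so you need its precision, and it avoids the optical artefacts of mitotic rounding. It measures net accumulation, so solutes taken up during mitotic swelling can pass for synthesis, as they can in phase imaging.

1. Beforehand, prepare a line with a mitotic entry marker, such as a nuclear fluorescent protein that disperses at envelope breakdown.
2. Spend two days confirming that Accutase-dissociated cells grow and divide in the device at 37°C, in CO2-equilibrated medium with your usual LIF or 2i.
3. Choose large cells to enrich for G2 without drugs, and weigh them about once a minute through division. Aim for 15 to 20 divisions.
4. Align traces to envelope breakdown and compare mass-normalised slopes over the last 30 minutes of G2 and first 15 of mitosis. Include prophase, which precedes breakdown, and stop before any slowdown towards metaphase.
5. Your cells may show no rise. If they do, repeat with 10 µM EIPA from one to four hours before mitosis, checking that it suppresses swelling but spares G2 growth and translation. If so, the inhibited rate better reflects synthesis.

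If cells struggle in suspension by day three, switch to phase imaging of sparse cultures on laminin, every one to two minutes. Pool a hundred or more divisions, and check for a false mass step at rounding.

Stimulated Raman with deuterated amino acids is better if you specifically need new protein, but such short pulses give little signal. A ten-minute OPP pulse on parallel cultures, fixed and stained for phospho-histone H3, is an easier cross-check, though increased translation doesn't rule out swelling.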